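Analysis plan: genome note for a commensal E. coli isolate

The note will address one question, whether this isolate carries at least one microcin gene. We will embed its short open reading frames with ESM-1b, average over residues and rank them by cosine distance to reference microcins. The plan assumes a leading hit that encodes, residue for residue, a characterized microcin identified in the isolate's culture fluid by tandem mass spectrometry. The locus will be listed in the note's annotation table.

We will retain cosine distance. In whole-genome searches of this kind, it can leave a real microcin out of the top five, which matters when an empty list is read as absence. Findings differ between laboratories, so a negative claim would require checking retrieval of known microcins from whole genomes. Our only claim is presence, and mass spectrometry supports the hit independently of its rank. A second gene overlooked by the search could not change that answer. We will report the isolate as a carrier, citing the locus and the peptide identification.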